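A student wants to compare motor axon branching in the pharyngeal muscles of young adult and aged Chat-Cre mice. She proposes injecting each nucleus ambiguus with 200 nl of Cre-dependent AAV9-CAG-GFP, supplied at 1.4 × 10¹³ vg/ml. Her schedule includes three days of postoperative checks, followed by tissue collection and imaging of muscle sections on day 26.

Question 1: What could prevent her from obtaining any images?

She could lose the animals first. Sudden toxicity has been reported two to three weeks after AAV delivery to the ventrolateral medulla. That window opens after her checks stop and before collection.

Question 2: How should she change the injection, and what dose results?

She should dilute the vector tenfold in cold sterile PBS and give 50 nl at each of three points, about 300 µm apart along one nucleus, with a five-minute wait at each. The dose is 1.4 × 10¹² vg/ml × 150 nl × 10⁻⁶ ml/nl, or 2.1 × 10⁸ vg. Her original plan delivered 2.8 × 10⁹ per side.

Question 3: Can she assume the revised dose will work?

No. Support is limited and concerns axons in cardiac ganglia. She should pilot both ages through day 26, assessing weight, breathing and activity daily with humane endpoints already defined. She should reduce the dose if mice decline late, and optimize GFP immunostaining first if branches are faint.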